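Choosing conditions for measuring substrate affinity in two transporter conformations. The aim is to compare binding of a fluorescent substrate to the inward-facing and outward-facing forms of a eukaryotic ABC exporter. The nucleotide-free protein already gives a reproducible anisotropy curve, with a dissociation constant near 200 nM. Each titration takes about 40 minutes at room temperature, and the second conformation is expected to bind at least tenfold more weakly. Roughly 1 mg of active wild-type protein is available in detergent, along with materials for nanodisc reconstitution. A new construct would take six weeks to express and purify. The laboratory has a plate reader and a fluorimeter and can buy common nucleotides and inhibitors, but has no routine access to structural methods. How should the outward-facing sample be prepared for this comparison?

Since you have wild-type protein, try vanadate trapping. Incubate with 5 mM ATP, 10 mM MgCl2 and 1 mM orthovanadate for 15 to 20 minutes at 30 to 37 °C, if tolerated, and keep all three present throughout. Prepare the vanadate stock at pH 10 and boil until colorless.

Confirm at least 90% ATPase inhibition before and after 40 minutes. This shows trapping, although the state could be outward-occluded or even mostly inward-facing, so unchanged affinity would be inconclusive. Compare limited proteolysis with apo protein as a rough check of closure. If inhibition or closure is poor, try beryllium fluoride before making a Walker B glutamate-to-glutamine mutant. That mutant can reopen without hydrolysis, so check its closure alongside trapped wild type.

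Use the same detergent for both states, reserving nanodiscs for instability. Titrate protein to about 20 µM against 10 to 20 nM substrate in 20 µL wells, with detergent-matched blanks because micelles can raise anisotropy.

Just 10% inward-facing protein can mimic tenfold weaker binding, so treat the fitted dissociation constant as a lower limit.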